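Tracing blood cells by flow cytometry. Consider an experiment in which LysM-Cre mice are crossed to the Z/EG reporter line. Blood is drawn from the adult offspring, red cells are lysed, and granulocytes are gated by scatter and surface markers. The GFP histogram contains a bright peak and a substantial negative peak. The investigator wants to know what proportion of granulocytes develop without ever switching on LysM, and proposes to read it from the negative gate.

The negative gate can hold three kinds of cell: those never exposed to Cre, those exposed without recombining, and those that recombined but give no signal. Only the first answers the question. Randomly inserted CAG reporters such as Z/EG can label nearly all blood cells after early Cre yet miss granulocytes when Cre acts later.

Changing the driver alone preserves a reporter's weaknesses. In postnatal olfactory epithelium, for instance, CAG-CAT-EGFP can mark surrounding cells but no receptor neurons under both P0-Cre and Wnt1-Cre, although P0-Cre with ROSA26-lacZ marks a proportion of the neurons.

The essential first step is therefore to cross the same driver to a reporter with another locus and promoter. ROSA26-YFP, in separate animals, suits cytometry.

Second, test expression. Cross each reporter to a germline Cre and, in adults of the study age, divide labelled granulocytes by all marker-positive granulocytes. A result far short of 100% disqualifies the negative gate.

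Third, test recombination at the relevant stage. Use a Cre known to act throughout the population at that point in myeloid development, retaining the ROSA26 comparison. A negative deserves trust only when the reporter passes both tests.

Fourth, confirm detection with anti-GFP antibody, which also recognises YFP, and set gates on identically processed Cre-negative blood. Sample several animals and report each by cell type and reporter.

Fifth, resolve disagreement by sorting negative granulocytes for genomic PCR. A recombined allele reveals an expression or detection failure. An intact allele is inconclusive, because Z/EG can remain unrecombined, with a methylated promoter, in Cre-exposed blood cells.

Finally, remember that positives record Cre activity, including activity in the granulocyte itself. Ancestry claims need a second driver and ideally tracing without Cre.

Experience differs among laboratories, and neither every CAG line nor every tissue need behave this way. Investigators should verify their own combination.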